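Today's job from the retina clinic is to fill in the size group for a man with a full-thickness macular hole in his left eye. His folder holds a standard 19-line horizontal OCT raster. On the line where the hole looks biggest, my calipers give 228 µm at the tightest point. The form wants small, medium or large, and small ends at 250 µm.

I need the tightest gap along the hole's widest direction, and about three times out of four that direction is not horizontal. My reading is therefore probably short. Adding 45 to 50 µm for this raster gives roughly 275 µm, so I will enter "probably medium" beside the raw value and scan mode. That allowance is thinly supported, and eyes vary widely. To check, I will request about 24 radial sections centered on the hole, choose the widest, and measure its narrowest gap with nothing added.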